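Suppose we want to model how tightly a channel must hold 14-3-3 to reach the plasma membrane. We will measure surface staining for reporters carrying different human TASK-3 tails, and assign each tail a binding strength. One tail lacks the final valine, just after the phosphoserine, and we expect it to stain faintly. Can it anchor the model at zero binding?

It cannot. That deletion removes most surface expression, but once phosphorylated, the tail still binds most 14-3-3 isoforms at low micromolar concentrations. Binding weakens only severalfold to roughly twentyfold, except with sigma, where it becomes unmeasurable. The deletion also impairs phosphorylation, so your model would blame affinity for what is probably two defects combined. Titrate synthetic parent and deletion phosphopeptides side by side with several isoforms, and measure each reporter's phosphorylation separately on a Phostag gel. Enter both quantities in the model, and anchor zero with the serine-to-alanine mutant.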